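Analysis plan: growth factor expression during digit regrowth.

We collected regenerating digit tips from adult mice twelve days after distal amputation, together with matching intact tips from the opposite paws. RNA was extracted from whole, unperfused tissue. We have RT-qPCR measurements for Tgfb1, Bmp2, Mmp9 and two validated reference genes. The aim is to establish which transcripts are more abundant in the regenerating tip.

In adult newts, nucleated erythrocytes carrying growth factor and protease transcripts can accumulate in blastemas and raise bulk expression. Findings vary between labs, so anyone sampling such animals should check their blood directly. Our samples come from adult mice, whose mature red cells lack nuclei, so this mechanism does not apply and erythrocyte purification is unnecessary.

We will subtract the mean reference Ct from each target Ct, compare these values in paired tests, and correct for testing three targets. We will report whole-tissue fold changes with confidence intervals.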